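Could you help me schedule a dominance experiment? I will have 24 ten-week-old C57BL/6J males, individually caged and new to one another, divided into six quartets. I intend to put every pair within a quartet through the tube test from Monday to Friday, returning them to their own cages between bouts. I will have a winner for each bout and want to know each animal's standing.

Allow more time, and make each quartet show that its order holds. Males like yours have unstable ranks over about a week of tube testing alone, yet Friday's totals would give you a ranking even if every win were random. Ranks are steadier after home-cage resident-intruder encounters. The evidence is limited and varies between labs, so the check below matters most.

Build each quartet from different litters, within two weeks of age and about two grams. House the males singly for about five days beforehand and throughout. Have every pair meet once in each partner's cage, under dim red light, for 30 minutes to 1 hour. That makes twelve encounters per quartet over about six days. Monitor body weight, since mice lose weight during the protocol.

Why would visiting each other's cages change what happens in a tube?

The cause isn't known. Territorial encounters may establish relationships that the tube later reveals, but the passage of time or any social contact could also explain it. If you need to know whether the visits made the difference, keep some quartets on tube testing alone over the same period.

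After the visits, run daily tube tournaments for at least seven days. Each consists of two round robins, with the animals' order reversed in the second. Track ranks with Elo ratings, which move points from loser to winner after each bout. Score how well ranks hold between round robins and how consistently each pair has the same winner. Then simulate your schedule with coin flips deciding the bouts, and compare both scores across all six quartets with the simulations to see whether the protocol beats chance.

Finally, decide quartet by quartet. Use the ranks of any whose order stays unchanged for at least four round robins. For the others, withhold ranks, try the cage encounters again and retest before any manipulation.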